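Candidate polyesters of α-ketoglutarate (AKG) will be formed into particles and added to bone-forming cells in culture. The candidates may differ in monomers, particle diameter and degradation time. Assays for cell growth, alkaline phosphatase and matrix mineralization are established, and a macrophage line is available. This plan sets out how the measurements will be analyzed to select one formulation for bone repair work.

Candidates will be ranked first by how well the target cells tolerate their diol in particle form. Ranking by slowest hydrolysis would favor 1,10-decanediol, whose particles can inhibit differentiation and intensify macrophage inflammation. The reference will therefore be the 1,8-octanediol polyester (1:1 with AKG, 120 °C, vacuum, 36 hours), which favors differentiation and has little effect on macrophages.

Decisions will follow this order:

1. We will assess growth with each free diol and each finished particle. Hydrolysis frees one diol per AKG, and uptake may concentrate it intracellularly, so passing the free diol test is insufficient.
2. We will retain only particles whose alkaline phosphatase and mineralization exceed untreated, diol-only and size-matched PLGA controls.
3. We will examine macrophage cytokines with and without lipopolysaccharide, since resting cells cannot reveal amplification of an active response.
4. Among the survivors, we will titrate smaller and polyethylene glycol-containing versions separately, expecting greater activity.

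The supporting evidence covers just two diols, so any other needs its own testing. Release rates will be measured before we attribute a benefit to faster AKG delivery.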